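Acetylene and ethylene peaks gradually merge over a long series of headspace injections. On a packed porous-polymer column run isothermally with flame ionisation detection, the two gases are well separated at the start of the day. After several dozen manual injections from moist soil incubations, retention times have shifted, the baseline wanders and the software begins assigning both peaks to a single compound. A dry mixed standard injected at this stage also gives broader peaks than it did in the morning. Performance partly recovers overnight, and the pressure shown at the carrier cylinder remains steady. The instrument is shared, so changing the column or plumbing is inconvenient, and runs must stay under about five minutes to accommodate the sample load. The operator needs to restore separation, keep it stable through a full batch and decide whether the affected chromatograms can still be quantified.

Water accumulating on the column is the likeliest cause. Bake it with carrier flowing for one to two hours at about 150 °C, provided the packing's temperature limit allows. Replace the septum too, and measure column flow, because steady cylinder pressure doesn't exclude an inlet leak. Immediate recovery after changing the septum points to leakage.

To keep it stable, inject less (100 to 250 µL), avoid condensate, and schedule a short bake every 20 or so samples. If drift persists, dry samples through a small calcium sulfate cartridge on the syringe, checking recovery with standards. Run a mixed standard every ten injections.

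Manually reintegrate affected runs only where the peaks remain distinct and nearby standards agree within about 10%. Rerun merged ones, since excess acetylene swamps the ethylene.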